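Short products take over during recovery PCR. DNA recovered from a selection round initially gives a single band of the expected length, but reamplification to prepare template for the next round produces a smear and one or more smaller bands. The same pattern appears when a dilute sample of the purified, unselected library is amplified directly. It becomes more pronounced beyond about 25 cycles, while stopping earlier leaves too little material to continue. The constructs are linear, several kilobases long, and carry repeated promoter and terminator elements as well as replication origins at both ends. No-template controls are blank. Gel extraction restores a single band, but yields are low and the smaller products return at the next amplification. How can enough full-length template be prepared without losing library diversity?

Pool many reactions stopped early. Your short products most likely arise when incomplete strands anneal at the wrong repeat, creating deletions that outcompete the full-length template.

Start with eight to sixteen 50 µL reactions, using a long-range, high-fidelity polymerase and twice the usual extension time. Stop at the last clean cycle, probably 20 to 22, then concentrate on magnetic beads. Divide most of the recovered DNA among the tubes, aiming for at least 10 to 100 intact copies per surviving variant overall.

If short bands persist, sequence them to choose the fix:

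- Junctions between repeats confirm recombination. Amplify only the variable region with unique primers, then assemble it into fresh backbone. This is the most durable solution, although splitting several variable genes loses their linkage.
- Products starting at internal sites indicate mispriming. Raise the annealing temperature, lower the primers to 0.2 µM, and move their 3′ ends outside shared sequence.
- The same primer at both ends suggests cross-priming at the origins, which single-primer controls will confirm. Extend the primers into sequence unique to each end.

If the construct must stay intact, use emulsion PCR, which confines short products to their own droplets. Keep gel extraction for final cleanup, and sequence the pool before and after recovery to check diversity. For phi29 origins, remember to use 5′-phosphorylated primers.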